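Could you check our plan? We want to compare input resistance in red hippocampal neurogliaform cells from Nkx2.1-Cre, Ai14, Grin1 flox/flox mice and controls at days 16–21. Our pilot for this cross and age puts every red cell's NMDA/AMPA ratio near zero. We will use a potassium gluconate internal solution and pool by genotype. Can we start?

Pooling relies on a label sorting cells correctly, and misfiled cells weaken a contrast. In freshly injured hearts, for example, a reporter misses most activated fibroblasts, probably through lag, and leaves them among the negatives.

For that trouble to arise here, a sizeable share of red cells would have to retain their receptors. With Htr3A-Cre they do: about half keep ratios above 1 and only a quarter are null, even at your age, so each needs classifying and escapers serve as controls.

Nkx2.1-Cre, however, gives nearly complete loss, and your individual pilot recordings supply the calibration for your cross. Go ahead, select red cells, and pool by genotype.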